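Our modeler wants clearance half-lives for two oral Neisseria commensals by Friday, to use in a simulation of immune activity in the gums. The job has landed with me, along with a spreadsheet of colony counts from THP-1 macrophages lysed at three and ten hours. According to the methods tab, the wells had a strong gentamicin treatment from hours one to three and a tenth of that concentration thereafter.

Ordinarily I would fit a decay to these counts, but that would credit the macrophages with any killing by gentamicin they had swallowed. The more sensitive species could get a falsely short half-life, and I cannot estimate the error from this spreadsheet.

I will request a repeat with the short kill, three thorough washes, and then antibiotic-free medium. We will plate supernatants throughout to confirm that outside bacteria stay scarce relative to lysate counts. Only if intracellular numbers still fall will I report a half-life, calculated in hours as 7 × ln(2) / ln(baseline count / final count).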